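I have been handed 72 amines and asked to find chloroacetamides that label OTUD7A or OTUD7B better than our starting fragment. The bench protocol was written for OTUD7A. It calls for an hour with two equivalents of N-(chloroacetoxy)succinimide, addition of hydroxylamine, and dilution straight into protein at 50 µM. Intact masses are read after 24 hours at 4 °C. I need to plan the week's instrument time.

My first booking should be for blanks. Copying the protocol is tempting with such similar enzymes, but the hydroxylamine stays in the sample, and OTUD7B can lose its MS signal where OTUD7A is unaffected. No safe concentration is established, so I need to check our own constructs.

I'll give each enzyme the full cold incubation with DMSO, hydroxylamine alone, a quenched reaction lacking amine, and that same reaction unquenched. Absolute protein intensity matters most. I'll also look for steps of about 76 Da from chloroacetylation.

An enzyme that keeps its signal gets a freshly quenched aliquot of the library. One that loses signal gets untreated material, as long as its unquenched blank remains mostly unmodified. That could mean 50–100 µM residual ester, so reagent-only wells go on every plate. If the background is heavy, I'll reduce the ester or purify.

I'll accept only single adducts that outdo the purified starting fragment at 50 µM, then retest those compounds pure. If the enzymes get different treatments, their percentages won't tell me about selectivity.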